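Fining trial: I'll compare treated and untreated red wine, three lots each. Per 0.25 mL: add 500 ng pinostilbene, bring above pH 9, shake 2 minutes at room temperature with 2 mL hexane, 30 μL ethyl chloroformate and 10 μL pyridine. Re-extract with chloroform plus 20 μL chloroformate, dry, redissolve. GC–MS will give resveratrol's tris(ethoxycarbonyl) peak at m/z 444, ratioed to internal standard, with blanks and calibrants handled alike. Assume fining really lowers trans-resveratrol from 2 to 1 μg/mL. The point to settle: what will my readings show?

Above pH 9, phenolic groups ionize enough to react rapidly with ethyl chloroformate, helped by pyridine, and the products move into the organic layer. Capping all three hydroxyls adds 3 × 72 to resveratrol's mass of 228, giving the ion at m/z 444.

Could two minutes in water leave some resveratrol only partly capped? The first 30 µL supplies roughly 300 µmol of reagent for at most about 2 nmol of resveratrol. That leaves ample reagent despite hydrolysis and reaction with other wine components, and the chloroform step provides a second dose. Any modest shortfall would take about the same fraction from calibrants and from both sets of wine. To distort the comparison, conversion would have to differ substantially between fined and unfined wine, which is unlikely at this excess.

Untreated aliquots contain 500 ng of resveratrol and treated aliquots 250 ng, each with 500 ng of pinostilbene. The internal standard peak should stay about constant while the area ratio halves. My readings should be about 2 µg/mL untreated and 1 µg/mL fined.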